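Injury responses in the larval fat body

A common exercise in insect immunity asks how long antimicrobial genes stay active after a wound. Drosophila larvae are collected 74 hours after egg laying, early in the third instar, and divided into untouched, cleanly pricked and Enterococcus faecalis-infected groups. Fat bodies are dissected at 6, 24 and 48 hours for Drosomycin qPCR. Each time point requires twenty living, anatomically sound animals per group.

Make the puncture under mineral oil. A larva is pressurized, and when it is pierced in PBS, gut and fat body regularly burst out, even with a fine needle. Bacterial suspensions carry the same risk.

Pipette 50 µL of oil onto about eight stacked parafilm sheets. Briefly dip rinsed larvae destined for infection in E. faecalis at OD600 10 in PBS, then move them into the oil, where the coating remains infectious. The other groups enter clean oil directly. Pierce the side of abdominal segment 7 or 8 with a tungsten tip of about 1 µm. Leave all three groups in oil on ice for ten minutes before returning them to food. Discard animals with protruding tissue, and sample wounded larvae only if they bear a melanized clot.

Keep both controls at each time point, since injury alone activates immunity. Verify infection by comparing bacterial 16S rRNA, normalized to a host transcript, with that of uninfected larvae.

Support for oil is qualitative, so establish your yield in a pilot by counting protrusions after chilling and survivors the following day.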